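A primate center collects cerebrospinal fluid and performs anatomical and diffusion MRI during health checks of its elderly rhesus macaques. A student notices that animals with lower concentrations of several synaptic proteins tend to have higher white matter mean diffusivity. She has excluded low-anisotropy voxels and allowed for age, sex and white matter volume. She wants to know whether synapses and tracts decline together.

**What else could explain her pattern?** Larger ventricles may both dilute proteins and add fast-diffusing fluid to white matter voxels, despite her precautions. This is unproven in macaques, so she should check.

**How should she check?** She should regress ventricular volume on intracranial volume, add the standardized residual to each protein's model separately, and compare slopes and confidence intervals in the same animals.

**What can she conclude?** An unchanged slope indicates independence from ventricular size. A greatly weakened one is entangled with enlargement, which may itself reflect real degeneration.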